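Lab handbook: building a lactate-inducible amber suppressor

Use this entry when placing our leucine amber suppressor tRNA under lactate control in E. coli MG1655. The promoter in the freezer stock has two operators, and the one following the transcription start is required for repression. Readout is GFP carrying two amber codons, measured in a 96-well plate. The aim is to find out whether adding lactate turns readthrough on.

1. Keep both operators, but avoid a direct operator–tRNA fusion. The transcribed extension can abolish suppression despite RNase P.
2. Insert a hammerhead ribozyme after the downstream operator, so the transcript trims itself.
3. Pair its 5′ arm with the tRNA's first several bases and position cleavage immediately before nucleotide 1. Any scar would stay attached.
4. Compare active, dead and absent ribozymes with and without lactate, because the supporting evidence is narrow.
5. Do not assume a native leader can substitute, since that is untested.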